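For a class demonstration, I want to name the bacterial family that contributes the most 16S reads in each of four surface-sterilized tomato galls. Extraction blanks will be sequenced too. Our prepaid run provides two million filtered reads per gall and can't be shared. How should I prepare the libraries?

Kit contaminants are the usual fear, but your blanks will let you identify them. The other issue is that your targets sit in a great excess of similar DNA, which can crowd them out of a limited readout. In galls, organelle rRNA genes can take over 90% of reads despite selective primers, although labs differ. Surveys therefore need a pilot and sometimes host-matched, C3-capped blocking oligos.

Crowding does harm, however, only when too few bacterial reads survive to answer the question. Even at 99.5% host, you would keep 10,000 per gall, far more than you need to spot a leading family.

Use the ordinary preparation, without blockers. Amplify V5–V7 with 799F/1193R, excise the bacterial band, index and sequence. Check the remaining count as you discard organelle reads in the normal analysis, and then rank the families.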